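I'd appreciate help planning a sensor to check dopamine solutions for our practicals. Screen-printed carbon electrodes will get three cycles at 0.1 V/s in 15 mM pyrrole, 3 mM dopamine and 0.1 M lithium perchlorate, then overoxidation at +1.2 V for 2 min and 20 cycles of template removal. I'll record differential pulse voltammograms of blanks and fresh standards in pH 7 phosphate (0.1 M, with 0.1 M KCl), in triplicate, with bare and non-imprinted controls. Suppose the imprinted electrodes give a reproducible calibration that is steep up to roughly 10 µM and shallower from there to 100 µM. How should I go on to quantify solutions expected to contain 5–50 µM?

A steep response followed by a shallower one is reasonable for an imprinted film, where the strongest binding sites fill first. The coating may well make the current depend partly on adsorbed dopamine. That would matter if you wanted a diffusion coefficient or a mechanism, but here standards and unknowns undergo the same process in the same buffer. With the same contact time before each scan, your reproducible calibration already accounts for it.

Your expected range spans the bend, so fit two lines to the blank-corrected peak currents, using standards such as 2, 4, 6, 8 and 10 µM for the lower segment and 10, 25, 50, 75 and 100 µM for the upper. Prepare the unknowns fresh in the same phosphate/KCl buffer and measure them in triplicate with identical timing and pulse settings. Read each from the segment in which its current falls, diluting any near the bend twofold to put them clearly on the steep part. Then multiply by any dilution factor and report the mean and standard deviation.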